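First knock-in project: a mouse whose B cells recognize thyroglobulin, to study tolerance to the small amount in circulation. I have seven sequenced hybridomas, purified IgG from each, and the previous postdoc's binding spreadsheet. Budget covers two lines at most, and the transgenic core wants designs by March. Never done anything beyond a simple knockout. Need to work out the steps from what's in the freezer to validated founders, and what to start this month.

Start by choosing the antibodies from fresh measurements.

1. This month, measure all seven as Fabs against mouse thyroglobulin by SPR, ideally at 37°C. Compare on-rates and off-rates, but only for coarse sorting, since soluble affinity can misrank B cell receptors. Check cross-reactivity, order membrane IgM constructs, book the core and start animal approval.
2. Express all seven and a nonbinding control in B cells. At matched surface IgM, titrate mouse thyroglobulin and measure dissociation with excess unlabeled competitor. Choose by occupancy at serum concentrations, supported by half-life, even if SPR disagrees. Test signaling at those concentrations too.
3. By March, submit one antibody as two C57BL/6 lines, targeting VDJ to the JH region and VJ to Jκ. Ideally, first confirm that transduced mouse B cells capture thyroglobulin after transfer into that strain. If two antibodies share a light chain, ask about later adding the second heavy chain.
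4. Validate founders by sequencing across both junctions, checking copy number and confirming transmission.
5. Intercross, then check antigen binding and allelic exclusion. Include bone marrow, because scarce peripheral binders could reflect tolerance.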